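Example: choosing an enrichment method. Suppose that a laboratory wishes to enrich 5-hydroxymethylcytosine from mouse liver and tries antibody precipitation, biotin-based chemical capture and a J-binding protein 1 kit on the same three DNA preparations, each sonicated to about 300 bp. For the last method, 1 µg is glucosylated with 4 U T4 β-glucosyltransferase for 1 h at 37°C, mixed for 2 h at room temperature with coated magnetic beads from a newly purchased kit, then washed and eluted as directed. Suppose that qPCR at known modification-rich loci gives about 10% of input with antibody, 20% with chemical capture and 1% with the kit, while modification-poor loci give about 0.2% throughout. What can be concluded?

Let's start with what qPCR sees, which is amplifiable DNA that survived capture, washing and elution. If the kit recognised nothing, we would expect about 0.2% at both kinds of locus. We get 1% against 0.2%, or fivefold enrichment, compared with 50-fold for the antibody and 100-fold for chemical capture. Those two methods use different recognition chemistry on the same DNA, so we know the modification is there.

Could something be hiding the kit's signal? Inhibitors in the eluate or a general loss of DNA would have to cost us tenfold or more, and should lower the background too. The background is unchanged. Incomplete glucosylation is possible, but it would have to leave most sites untouched. With the supplied UDP-glucose, 4 U for an hour is a reasonable treatment for 1 µg, and chemical capture shows that the sites are accessible to this type of enzyme.

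Could we have a bad batch of binding protein? All three preparations met the same beads, so their agreement can't exclude that. However, the batch would need to have lost roughly 90% of its capture capacity to explain the gap, and we have a new kit, used as directed, that still discriminates between loci. We also have a simpler explanation. The protein's natural ligand is base J, a glucosylated thymine derivative, and here it must hold a related base through repeated washes by noncovalent binding. That could easily retain much less DNA than a covalently attached biotin held by streptavidin.

We can conclude that, at these liver loci and under these conditions, chemical capture performs best, antibody precipitation works well, and the kit enriches weakly, recovering ten to twenty times less target. We should choose chemical capture, with the antibody as a sound alternative. A second lot tested on glucosylated control DNA would matter only if we wanted to generalise about J-binding protein capture itself.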